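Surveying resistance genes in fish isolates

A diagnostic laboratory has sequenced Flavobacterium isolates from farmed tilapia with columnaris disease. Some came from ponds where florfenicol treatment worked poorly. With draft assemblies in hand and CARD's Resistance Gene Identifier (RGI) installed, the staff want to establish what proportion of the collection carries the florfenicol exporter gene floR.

Default RGI output cannot establish that proportion. A complete floR, 99% identical to the reference protein, can miss CARD's bitscore cutoff and fall into the unreported Loose category. Run `rgi main` with `--include_loose`, then judge every hit by identity and coverage. Reasonable but unvalidated starting limits are at least 80% identity and 80–120% of reference length, with most of the reference aligned. Check them by looking for a gap in the sorted identities. Screen every assembly with ResFinder too, and resolve conflicts by direct alignment before recording "not detected".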